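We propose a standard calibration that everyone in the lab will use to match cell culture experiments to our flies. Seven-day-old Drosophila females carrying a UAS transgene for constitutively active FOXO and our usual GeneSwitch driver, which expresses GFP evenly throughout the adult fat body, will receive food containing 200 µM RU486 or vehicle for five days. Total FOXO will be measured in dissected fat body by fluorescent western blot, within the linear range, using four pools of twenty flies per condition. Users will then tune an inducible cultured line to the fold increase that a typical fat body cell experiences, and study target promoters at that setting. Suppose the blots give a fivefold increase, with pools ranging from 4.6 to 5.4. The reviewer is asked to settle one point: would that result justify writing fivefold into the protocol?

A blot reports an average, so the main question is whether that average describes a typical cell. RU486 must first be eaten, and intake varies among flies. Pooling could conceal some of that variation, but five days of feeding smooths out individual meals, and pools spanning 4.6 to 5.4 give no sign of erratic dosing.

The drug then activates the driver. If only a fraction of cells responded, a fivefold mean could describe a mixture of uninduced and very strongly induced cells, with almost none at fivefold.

Would anything in the proposal look different if that were happening? The blot would not, because lysis mixes the cells. The pools would still agree, provided each contained a similar share of responders. Even the GFP could look the same, since it marks where the driver is active and says nothing about whether each cell retains or degrades FOXO. All the observations therefore fit both a uniform tissue and a mixed one, and only looking at FOXO in individual cells can say which we have.

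The distinction matters for the intended use. Promoters can have thresholds and can saturate, so a culture held at the average might behave like neither the unchanged cells nor the strongly induced ones. Every user would then inherit the same mismatch.

The result would not justify writing fivefold into the protocol as a typical cell's increase. The lab should first immunostain FOXO in fat bodies from several RU486 and vehicle flies, matched to the blots in age, dose and duration. Intensity should be measured in every cell identified by a nuclear stain, without saturating the brightest. A single population shifting together would support fivefold, while two populations would require separate culture settings and a record of the fraction in each.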